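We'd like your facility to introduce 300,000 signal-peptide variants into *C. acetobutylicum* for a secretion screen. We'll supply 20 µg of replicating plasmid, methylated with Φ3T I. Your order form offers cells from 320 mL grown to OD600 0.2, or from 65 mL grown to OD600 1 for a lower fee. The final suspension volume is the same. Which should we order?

As you're methylating the DNA, we can put aside the customary concern about host restriction. The services supply about the same biomass, but sample different points on the growth curve. That can matter a good deal, since cells early in growth may be easier to get DNA into, though the mechanism is unconfirmed.

The cheaper, denser culture might turn your whole sample into only about 40,000 transformants. Most of your signal peptides would never reach the screen.

Please order the first option. We'll harvest at OD600 0.2–0.25, with the fivefold larger volume making up for the thin culture, then wash twice in cold anaerobic buffer and add DMSO to 10%. Pulsed cells will recover for at least four hours. This can yield millions per microgram, but it hasn't worked equally well everywhere. Send some methylated empty vector too, and check the efficiency that we get with it before authorising us to use your library.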